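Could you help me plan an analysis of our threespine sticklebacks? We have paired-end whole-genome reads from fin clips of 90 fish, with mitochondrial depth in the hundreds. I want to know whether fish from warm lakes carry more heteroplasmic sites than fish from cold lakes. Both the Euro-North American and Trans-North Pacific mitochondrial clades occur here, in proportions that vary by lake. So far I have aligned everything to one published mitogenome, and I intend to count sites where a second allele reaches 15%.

Reads aligned to a mitogenome from another deep lineage can show many mixed sites that are not true heteroplasmy. Expect the clade farther from your reference to score higher, even at your depth and threshold. Because your lakes differ in clade composition, this could pass for a temperature effect. The essential fix is to count each fish against a reference from its own clade.

1. Use your existing alignments to build a coding-region tree and assign clades. Keep fish with many mixed sites for now.
2. Pick a complete mitogenome near the root of each clade, avoiding gaps, nonsense variants, numerous private mutations and clustered reversions.
3. Align all fish to each reference separately with identical settings. Keep deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15.
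4. Tally mixed and missing coding positions, and compare references within each clade using a rank test. If both clades do worse on the other's reference, you have evidence of reference bias.
5. Carry forward only the matched alignments, and compare the clades again.
6. For each count, exclude fish above the upper quartile plus 1.5 times the interquartile range. Pool the clades if their distributions agree, and otherwise set separate limits.
7. Compare warm and cold lakes, reporting results with and without the excluded fish.

The evidence for this effect is narrow, and it may be weaker if your reference includes nuclear sequence. Step 4 measures it in your own fish. A gap that vanishes on remapping was probably artificial, although that does not establish equal true heteroplasmy. Surviving calls may still reflect contamination or nuclear copies of mitochondrial DNA.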